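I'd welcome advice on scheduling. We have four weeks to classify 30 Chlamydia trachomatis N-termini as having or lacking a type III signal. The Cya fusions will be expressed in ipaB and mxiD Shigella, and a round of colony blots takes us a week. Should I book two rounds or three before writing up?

Either schedule spends all your replication on one kind of measurement. Repeats reduce chance error, but whatever a method systematically overlooks can be overlooked every time. Here, some secreted fusions make no halo, for an unknown reason, so three blank plates could just make you confident in a false negative.

Book one round, accept the ipaB-only halos, and reserve two weeks for liquid tests of everything else. Each construct needs four lanes: pellet and supernatant from exponential cultures of each strain, with supernatants concentrated about 25-fold. Leave time to reprobe for cAMP receptor protein, to exclude lysis, and IpaD, to confirm working secretion.

Allow for unsaturated exposures too, because the call rests on the share of each fusion released, compared with known secreted and non-secreted fusions. A clear share in ipaB alone earns "signal", whereas a trace despite very high expression is "no signal".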